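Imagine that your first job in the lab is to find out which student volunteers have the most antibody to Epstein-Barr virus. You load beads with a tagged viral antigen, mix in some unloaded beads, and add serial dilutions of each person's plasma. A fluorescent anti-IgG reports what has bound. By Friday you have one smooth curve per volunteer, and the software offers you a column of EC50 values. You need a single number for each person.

Before you accept that column, sketch two curves with me. One flattens at 40,000 units and the other at 400. Both fall halfway at a dilution of one in two thousand. What does EC50 say? It calls them equal. Yet plasma really can give plateaus this far apart, and the height may be your best clue to antibody level.

So plot everyone together, unscaled. If the heights spread widely, subtract the unloaded beads and take the area under each curve across the same span of log dilutions. Or take just the 1/100 well, divide the antigen signal by the unloaded signal, and log it. You may object that this well is saturated. But being near the top of your own curve does not mean you have hit a ceiling that everyone shares.

We do not know why the heights differ, or how widely this holds across platforms. Check your ranking against an independent quantitative assay using Spearman correlation, and save EC50 for curves that reach a common height.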